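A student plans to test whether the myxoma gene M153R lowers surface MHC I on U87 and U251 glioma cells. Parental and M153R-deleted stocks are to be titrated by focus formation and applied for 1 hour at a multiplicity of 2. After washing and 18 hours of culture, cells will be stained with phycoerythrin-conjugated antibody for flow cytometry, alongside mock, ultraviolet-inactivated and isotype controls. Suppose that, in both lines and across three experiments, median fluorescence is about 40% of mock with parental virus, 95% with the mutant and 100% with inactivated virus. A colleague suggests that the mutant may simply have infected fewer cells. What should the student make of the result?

Your colleague's suggestion is worth sizing up from the cell's side. During the hour of adsorption, each cell meets an average of two infectious units, so roughly 86% should be infected if the titre carries over to these lines. An infected cell soon makes early viral proteins, and M153, a membrane ubiquitin ligase, can then send surface MHC I for internalisation and degradation. Eighteen hours allows plenty of time for that. M153 is not an entry protein, so its absence gives the cell no obvious reason to admit less virus.

Could the mutant stock nevertheless be weaker? If it lowered MHC I normally, a median of 95% would require most cells to escape infection. Even infecting only half would take a threefold titration error, and leaving the median almost untouched would take roughly five- to tenfold. That is unlikely for stocks titrated by the same infectivity assay. If the mutant made smaller foci that were missed, you would actually have added more of it.

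The cell also has to survive detachment and staining without losing its antigen. However, all groups get the same handling, and mutant-infected cells stay near mock, so harvesting or general infection stress is a poor explanation for a 60% loss.

I would conclude that M153R is needed for most of the reduction in surface MHC I in both lines at 18 hours. The inactivated control indicates that viral gene expression is required, as opposed to mere contact with the inoculum. Staining for a viral antigen would document comparable infection, but the interpretation stands on the present design.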